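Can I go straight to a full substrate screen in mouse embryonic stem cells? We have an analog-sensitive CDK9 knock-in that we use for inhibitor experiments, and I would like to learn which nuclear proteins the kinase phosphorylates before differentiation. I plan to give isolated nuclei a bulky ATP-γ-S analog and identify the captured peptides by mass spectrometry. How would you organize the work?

Check labeling strength first, because a good inhibitor response does not guarantee it. In human HCT116 nuclei, an inhibitor-sensitive CDK12 knock-in labels so poorly that its known substrate goes undetected. Expressing more analog-sensitive CDK12 reveals that substrate and gives around four times the candidate sites. Whether CDK9 in stem cells behaves that way is something you will have to determine.

1. Incubate equal amounts of knock-in and wild-type nuclei with analog. The CDK12 conditions are a reasonable start: 100 µM 6-PhEt-ATP-γ-S in hypotonic buffer with 2 mM MgCl₂ and 0.5 mM MnCl₂, at 30°C for two hours.
2. Alkylate and blot for thiophosphate ester, including a thiophosphorylated protein as a positive control. If that lane fails, repair the assay before interpreting the others.
3. If the knock-in is far above wild type, run a small mass spectrometry pilot. If known substrates turn up, use the line as it is, since overexpression risks false targets.
4. If the knock-in is hardly above wild type, or the pilot misses known substrates whose peptides should be detectable, try expressing Flag-tagged analog-sensitive CDK9 in the knock-in. A faint blot tells you that labeling is weak, but not why.
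5. Confirm the higher level by immunoblot, and check cyclin T binding by Flag purification and mass spectrometry. Repeat the labeling to see whether it improves.
6. For the screen, digest 1 mg of protein and purify the thiophosphorylated peptides. Keep sites present in two biological replicates and absent from both wild-type nuclei with analog and your mapping line's nuclei with ordinary ATP.
7. Compare the hits with phosphoproteomics of inhibitor-treated knock-in cells carrying no extra kinase. Leave unchanged sites unresolved, since another kinase may maintain them.
8. Decreases can be indirect, so test the sites you intend to pursue with purified CDK9–cyclin T.

Start with the blot, and book the full screen once you know which line to use.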